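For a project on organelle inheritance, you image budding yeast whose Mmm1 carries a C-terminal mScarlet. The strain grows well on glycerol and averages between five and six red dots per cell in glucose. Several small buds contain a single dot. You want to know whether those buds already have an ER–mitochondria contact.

**Does a dot in a bud establish a contact?**

No. About a quarter of cells with this kind of Mmm1 fusion have dots lacking both a neighbouring mitochondrion and detectable ERMES partners.

**Why are the growth and counts insufficient reassurance?**

Genuine complexes can support growth while an occasional stray barely shifts the average. The bud's only dot could still be that stray.

**What should you do?**

Image tagged Mdm12 or Mdm34 with a mitochondrial marker. Alternatively, add that marker to your strain and accept only dots adjoining mitochondria within a slice, preferably confirmed by another subunit.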